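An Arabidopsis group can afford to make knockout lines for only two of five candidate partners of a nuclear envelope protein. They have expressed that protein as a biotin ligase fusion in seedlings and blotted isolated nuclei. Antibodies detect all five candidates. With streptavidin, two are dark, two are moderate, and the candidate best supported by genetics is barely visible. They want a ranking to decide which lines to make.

Start with how a band accumulates. Let N be the number of candidate molecules around the ligase, P their exposure to activated biotin, which falls with distance, and A their readiness to accept it. Then, roughly, S ≈ N × P × A.

For two candidates, S₁/S₂ ≈ (N₁/N₂) × (P₁/P₂) × (A₁/A₂). Ranking by darkness reliably ranks proximity only when the other ratios are near one. A is unknown, and a small A can put the closest protein last.

Now attach the ligase to the faint candidate. Its own P becomes high, so weak self-labeling from a well-expressed fusion that strongly labels others points to low A. Meanwhile, labeling of the envelope protein depends on the envelope protein's A. The suspect factor has dropped out of that measurement.

The group should therefore make this fusion before choosing knockouts, checking its localization and including a ligase-only control. Strong, specific labeling of the envelope protein keeps the candidate in contention. A negative in both directions cannot eliminate it. The relation is only a guide and yields no distances or affinities.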